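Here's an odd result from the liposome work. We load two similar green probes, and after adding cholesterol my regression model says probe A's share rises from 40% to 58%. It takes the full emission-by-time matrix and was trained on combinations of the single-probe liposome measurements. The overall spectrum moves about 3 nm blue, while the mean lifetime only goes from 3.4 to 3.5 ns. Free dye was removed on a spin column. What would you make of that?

My best bet is that cholesterol has changed a probe's emission and the model is reporting that as a change in composition. Cholesterol orders a fluid bilayer and reduces water penetration, which often gives a small blue shift and a slightly longer lifetime. With two similar probes, 3 nm could be much of the difference between them, and a model trained without cholesterol can only explain it by trading B for A.

The quickest test is to make A-only and B-only liposomes with the same cholesterol content and run them through the existing model. If pure B acquires an apparent share of A, you have your explanation. Retrain on references matched to each cholesterol level, then check with known blends of the two preparations. Meanwhile, fit your existing matrices with the old references and inspect the residuals. A positive lobe beside a negative one along the wavelength axis suggests a spectral shift, although a clean fit won't exclude one.

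If the probes' lifetimes differ clearly, also try retraining with dim wavelength channels dropped and each remaining decay scaled to its own peak, after summing the references. Treat real samples identically. This makes the model rely on decay shape, so small spectral shifts matter less. Cholesterol can alter lifetimes too, so keep the matched references and let the known blends decide whether it helps.

A real change in loading comes next. Cholesterol can exclude one probe more than the other, and the column would then remove the displaced dye. Dissolve both preparations in methanol or excess detergent and measure the ratio against standards in that medium, or use HPLC. If it really moves from 40% to 58%, believe it. If the ratio is unchanged but the retrained model still shows a rise, compare the single-probe brightnesses, since photon share also depends on quantum yield.

If the single-probe controls look fine and loading is unchanged, consider energy transfer between the probes, which summed training data cannot capture. Repeat with a quarter of the dye per lipid, ideally below 0.2 mol% in total, and the discrepancy should shrink. Include a dye-free cholesterol blank too, because extra scatter can contaminate the blue edge and earliest time bins.

I wouldn't report the 58% as a composition change until the extraction supports it.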